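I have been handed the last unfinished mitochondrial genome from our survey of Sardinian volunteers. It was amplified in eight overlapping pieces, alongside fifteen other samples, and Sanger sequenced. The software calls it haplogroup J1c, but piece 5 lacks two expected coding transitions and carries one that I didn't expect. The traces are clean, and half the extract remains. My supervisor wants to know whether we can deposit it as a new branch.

My instinct is to repeat piece 5, but what would a match prove? Since mtDNA doesn't recombine, oddities confined to one PCR suggest mixed-up tubes. Usually the odd piece is the stray, yet it could be the only one from this volunteer. Then it would repeat perfectly while seven wrong pieces went untested.

First I'll look for a lineage that explains piece 5, starting with the other fifteen samples. If all three changes fit it and are ordinary coding transitions, they score 2 each against J1c. Provided the conflicts against the second lineage total at least as much, that 6 strongly suggests a mosaic.

Then I'll return to the extract, because stored products would preserve a swap. I'll amplify all of piece 5, overlaps included, plus at least one other piece that distinguishes the lineages, and classify each separately.

If piece 5 changes to match freshly confirmed J1c, I replace it whole. If the other piece changes instead, I resequence everything. A new branch requires both to reproduce and fit one lineage. Before depositing, I'll check overlaps and any donor's assembly.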